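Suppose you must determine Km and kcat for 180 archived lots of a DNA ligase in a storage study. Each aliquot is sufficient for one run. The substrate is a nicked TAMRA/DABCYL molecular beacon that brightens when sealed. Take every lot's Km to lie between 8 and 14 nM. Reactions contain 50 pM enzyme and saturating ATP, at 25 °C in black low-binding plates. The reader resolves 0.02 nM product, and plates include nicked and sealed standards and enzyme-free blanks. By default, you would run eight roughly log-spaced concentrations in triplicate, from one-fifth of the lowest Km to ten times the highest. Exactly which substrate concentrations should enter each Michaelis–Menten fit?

We start with the default range, which runs from 1.6 to 140 nM in steps of about 1.9-fold. For a Km of 8 nM, that covers 17% to 95% of maximal velocity, and for 14 nM it covers 10% to 91%. Every lot gets at least three points below Km and four above. Since we cannot repeat a run, we should ask whether either end could bend the curve while still giving a convincing fit.

At the bottom, the enzyme might bind enough substrate to invalidate the free-substrate approximation. The bound fraction is at most about enzyme divided by Km plus substrate, or 0.05/9.6, which is 0.5% and negligible. Detection might instead force us beyond initial rates, but 10% conversion at 1.6 nM gives 0.16 nM product, eight times the reader's resolution. That is adequate for a slope measured in triplicate. Low-binding plates address adsorption at these concentrations.

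At the top, the dyes could absorb enough light to flatten the response, mimicking saturation and lowering both fitted parameters. Taking a combined extinction coefficient of roughly 100,000 per molar per centimetre, we get an absorbance of 0.014 at 140 nM over a full centimetre, and less in a well. An effect of around 1% gives us no reason to drop that point. Unsealed beacon also contributes background, but the nicked and sealed standards establish the signal gained per ligation, and the blanks capture enzyme-independent drift. Nothing stated suggests substrate inhibition.

Storage may inactivate some enzyme, so kcat calculated from 50 pM is turnover per nominal enzyme molecule. That loss is part of what a storage study measures, and it does not affect our choice of substrate levels.

We find no appreciable risk of bias from either end, so we go ahead as planned, fitting 1.6, 3.0, 5.7, 11, 21, 39, 74 and 140 nM, in triplicate, for every lot.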